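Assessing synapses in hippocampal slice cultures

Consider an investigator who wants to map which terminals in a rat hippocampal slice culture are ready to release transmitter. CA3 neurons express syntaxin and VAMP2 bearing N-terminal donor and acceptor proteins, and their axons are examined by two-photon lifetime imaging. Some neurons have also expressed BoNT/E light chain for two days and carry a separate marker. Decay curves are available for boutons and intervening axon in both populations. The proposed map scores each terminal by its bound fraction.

Such a map would score silenced terminals as partly ready, because two SNAREs can associate without the third. Cleaving SNAP-25 stops fusion, and the cis complexes that fusion leaves throughout the axon then clear. Syntaxin and VAMP2 nevertheless remain paired in boutons, probably through the action of the active zone. In dissociated cortical neurons, roughly a sixth of the donor stays bound.

The two pools must therefore be separated. Obtain the bound fraction, A1, from the normalised fast amplitude of a double-exponential fit corrected for incomplete decay, at matched, near-endogenous acceptor expression. In untreated axons, calculate

trans ≈ A1(bouton) − A1(adjacent shaft).

This requires evenly distributed cis complexes and a shaft free of docked vesicles. Silenced boutons should remain hotspots at this value or several points above it. Even shaft subtraction thus cannot turn their signal into release readiness, which requires a functional assay.

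Identify silenced axons by loss of intact SNAP-25 and of shaft FRET. Values may differ in slices, so measure the residual directly in axons verified this way.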